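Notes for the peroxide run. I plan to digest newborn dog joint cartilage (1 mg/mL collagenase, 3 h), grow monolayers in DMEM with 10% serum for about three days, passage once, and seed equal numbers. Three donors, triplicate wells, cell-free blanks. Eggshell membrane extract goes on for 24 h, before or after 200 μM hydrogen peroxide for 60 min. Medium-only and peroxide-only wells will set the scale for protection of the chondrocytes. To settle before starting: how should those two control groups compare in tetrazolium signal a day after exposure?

Let's first ask whether we still have chondrocytes. They drift towards a fibroblast-like state in monolayer, but substantial loss of identity generally builds over several passages and weeks. We have three days and one passage, perhaps a few doublings, so we expect some fall in collagen II in cells that remain largely chondrocytic. Both control groups share that history, and to erase their difference it would have to make the cells nearly peroxide-proof, which is unlikely.

Next we can size the dose. Assuming 100 μL and 10,000 cells per well, we supply 20 nmol, or roughly 2 pmol per cell, which is a substantial challenge. Cells and serum consume peroxide over tens of minutes, while DNA damage and NAD depletion begin within minutes, so injury gets started before the dose fades. The faster competitor would be pyruvate, which some DMEM contains at 1 mM. That fivefold excess would cut the peroxide half-life to roughly five minutes and could remove much of the effect, so we should check the bottle.

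Then we wait a day. Untreated cells keep dividing, while injured ones arrest, lose reducing capacity or die. All three widen the gap in tetrazolium signal.

So we expect the peroxide-only wells to read clearly below the medium-only wells after blank subtraction, probably a partial loss whose size varies with donor and density. With fresh peroxide in pyruvate-free medium and matched medium changes, those controls should give us a usable scale for protection.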